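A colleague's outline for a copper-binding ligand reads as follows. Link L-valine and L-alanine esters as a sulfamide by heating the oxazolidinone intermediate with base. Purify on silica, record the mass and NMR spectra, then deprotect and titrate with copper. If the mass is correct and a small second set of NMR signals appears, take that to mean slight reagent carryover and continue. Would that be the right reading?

Review: Those signals could instead be a diastereomer, which would have the same mass. This route can give such mixtures with aspartate–glutamate and glutamate–glutamate sulfamides, so your pair needs checking. Prepare a reference using D-alanine ester, confirm that NMR or HPLC resolves it, and see whether spiking enlarges the minor signals. Keep the route if only one diastereomer is present. If enantiopure esters give two, first try the full sulfamoyl chloride procedure, with base-free activation, brief, mild coupling and room-temperature hydrolysis, and recheck the ratio before titrating.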